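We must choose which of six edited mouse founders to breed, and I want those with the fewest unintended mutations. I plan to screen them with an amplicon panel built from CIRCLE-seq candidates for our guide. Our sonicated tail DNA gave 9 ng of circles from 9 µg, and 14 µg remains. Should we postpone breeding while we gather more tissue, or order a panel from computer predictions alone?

Try enzymatic fragmentation before accepting either compromise. Your panel depends on getting enough circles, and sonication may be what limits them. Digest 3.5–4 µg to 300 bp in EDTA-free buffer, circularize as before, and divide circle mass by input. Recovery of several percent is possible, though not well established, so let this pilot decide. A guide reaction and a control together need 500 ng divided by that fraction. Gather tissue only if that exceeds your supply. Then sequence the resulting candidate sites in all six founders against wild-type controls, and choose your breeders.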